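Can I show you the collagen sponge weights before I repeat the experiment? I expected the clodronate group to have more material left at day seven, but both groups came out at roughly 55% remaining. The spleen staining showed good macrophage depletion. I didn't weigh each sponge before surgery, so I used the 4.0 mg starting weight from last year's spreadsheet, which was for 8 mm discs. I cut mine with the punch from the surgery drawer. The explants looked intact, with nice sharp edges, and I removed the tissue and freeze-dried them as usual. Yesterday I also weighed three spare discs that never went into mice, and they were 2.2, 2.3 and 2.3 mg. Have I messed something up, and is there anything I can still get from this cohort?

You probably used a 6 mm punch, and the cohort should be salvageable. A 6 mm disc has 56% of the area of an 8 mm one, so it should weigh 2.25 mg, just like your spares. Measure the punch or a spare to confirm. If it is 8 mm, suspect a thinner or lighter sponge lot.

Either way, 4.0 mg is the wrong baseline. Your explants weigh about 2.2 mg, which against the spares' mean of 2.27 mg is roughly 97% remaining, consistent with those sharp edges. Recalculate with that mean, adding more spares if you can, and note that the starting weight was estimated.

So neither group degraded appreciably by day seven, and this cohort can't tell you whether macrophages matter. Ingrown tissue could hide a small loss. If you saved any implant tissue, stain for F4/80, since splenic depletion doesn't guarantee local depletion.

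Before repeating, run a few untreated mice to two, four and six weeks to find when about half the sponge has gone, then compare groups there, allowing for repeated clodronate dosing. If that is too long to sustain depletion, use a less crosslinked sponge. Weigh each disc dry beforehand, put a few unimplanted discs through the same processing, and label that punch.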